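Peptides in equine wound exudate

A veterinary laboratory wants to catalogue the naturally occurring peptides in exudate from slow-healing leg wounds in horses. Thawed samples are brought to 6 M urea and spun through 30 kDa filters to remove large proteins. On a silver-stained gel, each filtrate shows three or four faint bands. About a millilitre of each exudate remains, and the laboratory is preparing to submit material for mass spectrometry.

First re-extract one exudate with RapiGest or trifluoroacetic acid (TFA) added before filtration. Urea alone recovers wound peptides poorly, so faint lanes may reflect the preparation. A mass spectrometer cannot identify material that never reached the filtrate.

Combine three 100 µL aliquots with 300 µL each of fresh 8 M urea in 10 mM Tris, pH 7.4. Include RapiGest at 0.05% final in one and TFA at 0.1% in another, leaving the third as a control. After 30 minutes at room temperature, centrifuge through buffer-rinsed 30 kDa regenerated cellulose for 30 minutes at 14,000 g. Wash with 100 µL of the matching buffer and pool each wash with its filtrate.

Compare about 22 µL of each on a silver-stained Tricine gel. Extra bands with an additive show that extraction was limiting. Then analyse desalted, undigested filtrates by LC-MS/MS and adopt the buffer giving the most unique peptides, since protein totals can conceal differences.

The evidence for these conditions is limited, so let this comparison establish their value for horse exudate.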